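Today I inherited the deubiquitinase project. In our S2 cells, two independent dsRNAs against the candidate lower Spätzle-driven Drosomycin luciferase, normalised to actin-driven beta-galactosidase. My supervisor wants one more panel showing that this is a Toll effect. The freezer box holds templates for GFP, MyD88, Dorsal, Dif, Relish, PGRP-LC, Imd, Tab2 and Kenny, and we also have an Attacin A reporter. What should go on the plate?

The panel has to rest on MyD88 versus Imd and Kenny. Relish looks like the natural negative control, but Spätzle needs both Relish and Dorsal to induce this reporter in S2 cells. I would probably lose most of the signal and wrongly blame contamination.

Reports from other labs are mixed, so I'll test the whole box on our cells. I'll transfect each dsRNA with the reporter, normaliser and Spätzle construct, include GFP wells without Spätzle, and read at about 48 hours. Taking R as luciferase divided by beta-galactosidase, I'll plot 100 × R(knockdown) / R(induced GFP), with the uninduced value marking complete loss.

I expect MyD88, Dorsal and Relish near that floor, and Dif and the four upstream Imd components to stay high. I also need those four dsRNAs to suppress Attacin A after four hours with heat-killed E. coli, or their lack of effect means little.

If that holds, my candidate affects a Toll response, however much Relish matters. If they lower the Spätzle response too, I'll look for unintended Imd stimulation.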